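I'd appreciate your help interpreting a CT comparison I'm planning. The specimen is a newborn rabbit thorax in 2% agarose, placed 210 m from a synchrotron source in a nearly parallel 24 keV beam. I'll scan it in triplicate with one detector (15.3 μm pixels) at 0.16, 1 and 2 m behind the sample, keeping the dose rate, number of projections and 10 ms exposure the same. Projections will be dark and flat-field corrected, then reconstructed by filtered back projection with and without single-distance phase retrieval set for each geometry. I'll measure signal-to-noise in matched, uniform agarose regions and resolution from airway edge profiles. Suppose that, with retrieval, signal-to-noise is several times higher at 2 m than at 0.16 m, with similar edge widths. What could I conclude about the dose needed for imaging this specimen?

Propagation strengthens fine detail, which raises the question of whether it strengthens noise too. Photon-counting noise arises at detection, however, and depends on the number of photons arriving. It is not a pattern that diffracts from the specimen. Moving the detector back therefore strengthens edge signals at nearly unchanged noise, and retrieval restores the edges while suppressing that noise. The extra air absorbs roughly 10% of the beam and magnification is only about 1%, both minor against a severalfold gain.

The gain could instead be simple blurring. For soft tissue at 24 keV, the retrieval filter's characteristic length is roughly 35 μm at 0.16 m and 120 μm at 2 m, so uniform agarose will inevitably look smoother. The similar airway edge widths show that propagation has compensated for this smoothing at air–tissue boundaries. The Fresnel scale at 2 m is about 10 μm, below one pixel, and a source a few hundred micrometers wide adds only about 3 μm of blur, so the geometry is suitable. Bone edges may still blur because they need different retrieval parameters.

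Finally, photons could become scarce when the exposure is reduced. Signal-to-noise scales with the square root of dose only while counting noise dominates. A tenfold to twentyfold reduction means exposures of about 0.5–1 ms, or equivalent attenuation, and detector read noise could erode the saving if counts are already low. This limits how far to extrapolate, but does not undermine the equal-dose comparison.

The result would support imaging this specimen's airways at substantially lower dose at 2 m with retrieval, at comparable resolution and signal-to-noise. The saving relative to 0.16 m with retrieval is approximately the square of the measured ratio, so a threefold gain implies about ninefold less dose and a fivefold gain about 25-fold less. One scan at the reduced exposure would confirm the practical figure.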